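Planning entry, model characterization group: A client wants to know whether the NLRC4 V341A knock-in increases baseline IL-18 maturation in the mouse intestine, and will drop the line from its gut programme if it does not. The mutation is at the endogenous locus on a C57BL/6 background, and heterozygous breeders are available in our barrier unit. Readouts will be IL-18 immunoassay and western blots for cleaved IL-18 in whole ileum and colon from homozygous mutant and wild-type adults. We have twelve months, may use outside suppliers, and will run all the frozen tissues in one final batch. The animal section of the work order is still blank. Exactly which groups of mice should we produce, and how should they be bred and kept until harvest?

The allele is at its own locus, so I needn't worry about overexpression. It could carry flanking variants or substrain differences, but intercrossing heterozygotes handles most of that and gives me wild types with the same mothers. Freezing should preserve cleaved IL-18, and one final batch removes assay drift. The immunoassay may also detect precursor, but the blot separates the two by size.

The barrier unit looks like a neutral setting, yet its mice carry a full gut microbiota. Commensals raise epithelial IL-18 expression and promote its processing, including through inflammasomes other than NLRC4. My wild-type baseline is therefore already stimulated, in exactly the tissues I'm measuring. A modest, constitutive contribution from V341A could disappear against that background. Cohousing would equalize the stimulus without removing it, and a null result would then end the programme for a line that really does increase maturation.

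Could I remove the bacteria with antibiotics? Depletion is incomplete, and the drugs affect the epithelium themselves. Germ-free mice are cleaner, though I can't use only those, because the mutant protein might instead need microbial ligands to show its effect. I need the genotype comparison under both conditions.

With everything assayed at the end, I won't get a second chance to add animals. Outsourced rederivation should take four to five months, and breeding and ageing another five, so it fits if ordered now.

I'll produce four groups: homozygous and wild-type littermates from heterozygous crosses, both barrier-housed and germ-free, about ten each, sex-balanced. I'll commission rederivation immediately, cohouse genotypes within each condition, keep germ-free mice in sterility-monitored isolators until harvest, and collect at eight to twelve weeks. Masking by commensals is a plausible risk rather than a certainty, but the line should be dropped only if neither comparison shows an increase.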